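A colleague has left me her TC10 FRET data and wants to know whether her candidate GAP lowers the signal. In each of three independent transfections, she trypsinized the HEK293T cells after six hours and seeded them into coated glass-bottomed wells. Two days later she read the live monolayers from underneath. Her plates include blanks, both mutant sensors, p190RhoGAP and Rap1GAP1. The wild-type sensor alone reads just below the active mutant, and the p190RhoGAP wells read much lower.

The usual analysis compares each candidate's ratio with sensor alone, and its weakness is that it misses GAPs if the sensor is already off. That can happen with TC10 when cells are trypsinized and then measured in suspension. Here, though, trypsin was used only for seeding, two days before the reading, and the cells were attached when measured. The high starting signal and the response to p190RhoGAP agree with that. I can use the ordinary comparison on the data I have.

I will subtract the blanks, divide the 527 nm emission by the 475 nm emission, and average the wells for each condition within each transfection. That gives me three paired comparisons between the candidate and sensor alone, with Rap1GAP1 showing what an unrelated GAP does.

If the candidate consistently lowers the ratio, I will tell her that it reduces TC10 activity when overexpressed, whether directly or indirectly. If it does not, I will report no detectable effect of this construct in a working assay.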